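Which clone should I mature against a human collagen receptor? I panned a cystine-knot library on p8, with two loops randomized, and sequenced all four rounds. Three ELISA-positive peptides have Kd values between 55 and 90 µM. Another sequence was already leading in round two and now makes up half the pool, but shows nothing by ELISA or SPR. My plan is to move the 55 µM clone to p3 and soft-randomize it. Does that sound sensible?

Repeated selection on multivalent p8 can enrich binding too weak for either ELISA or SPR to detect. With your best hit at 55 µM, both negatives may just be detection limits, and starting affinity need not predict room for improvement. Your plan could discard your best parent.

1. Advance the dominant clone alongside the 55 µM binder. This matters most. Record it as a strongly enriched provisional parent whose binding is unconfirmed.

2. Titrate its phage to find a usable signal, then add a confirmed peptide as competitor. Inhibition suggests an overlapping site, while no inhibition leaves other sites open.

3. Replace every non-cysteine position individually with NNK, including the loops you never varied. Pool the variants, pan for about two rounds and sequence. With F0 and F1 as each amino acid's frequency at a position before and after selection, score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. You need no measurable Kd for this.

4. Read conserved positions as possibly supporting binding or folding, and preferences in untouched loops as possible extra contacts. Pan without receptor too, and drop the clone if recovery and preferences are unchanged.

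5. Hold the two original loops fixed and fully randomize the untouched loops in separate libraries. Stay on p8, because going monovalent now can lose weak binders.

6. Move about ten improved clones to p3 and keep those with ELISA signals above twice background. Build libraries from them, randomizing promising secondary loops fully and the original loops softly with 70:10:10:10 nucleotide mixtures, which mutate each residue about half the time. If none is detectable, continue on p8 or switch parents.

7. Measure several descendants as folded synthetic peptides by SPR, since similar ELISA signals can conceal very different affinities.

The evidence is limited and does not say how often such clones succeed, so keep both lineages until SPR decides between them.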